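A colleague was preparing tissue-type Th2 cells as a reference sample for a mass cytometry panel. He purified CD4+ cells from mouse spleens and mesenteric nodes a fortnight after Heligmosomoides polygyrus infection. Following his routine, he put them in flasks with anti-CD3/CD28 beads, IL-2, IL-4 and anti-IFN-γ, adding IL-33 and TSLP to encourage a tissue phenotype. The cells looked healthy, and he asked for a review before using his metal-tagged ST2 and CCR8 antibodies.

**Review:** The beads are the main problem. They deliver anti-CD3/CD28 to cells that were primed in the animal, and this suppresses development of the ST2+ population by an unknown mechanism. IL-33 offsets the effect only slightly. A thriving flask can therefore hold fewer of the desired cells, in both percentage and total, than one without beads.

He should restart with fresh total CD4+ cells at 0.5 million/mL in complete RPMI, placing 1.2 mL in each uncoated well of a 12-well plate. The only required additions are 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, so IL-4 and anti-IFN-γ can go too. His TSLP will improve yield only alongside IL-25. He should use both at 25 ng/mL each or neither, and neither suits a reference sample because cells grown with the pair are less well characterized.

After five days, he should count GATA3+ST2+FOXP3− cells against bead-stimulated and IL-2-only controls. CCR8 should rise, though not to tissue levels. Removing beads early is untested and should not be assumed to work.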